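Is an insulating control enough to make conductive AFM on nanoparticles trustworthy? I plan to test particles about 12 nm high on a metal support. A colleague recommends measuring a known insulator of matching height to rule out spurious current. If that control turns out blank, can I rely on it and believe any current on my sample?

A blank control makes the artefact unlikely at that height, provided tip, force and support match and the tip conducts on bare metal before and after. Without it, you risk calling an insulator conductive: certain setups confuse the two up to about 20 nm, much farther than electrons tunnel. Labs disagree on that limit, with some finding it far lower, so run the control yourself.

Include a conducting reference and save every sweep's tip height. If the insulator is silent at 12 nm and the conductor strong, accept your sample's current there.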